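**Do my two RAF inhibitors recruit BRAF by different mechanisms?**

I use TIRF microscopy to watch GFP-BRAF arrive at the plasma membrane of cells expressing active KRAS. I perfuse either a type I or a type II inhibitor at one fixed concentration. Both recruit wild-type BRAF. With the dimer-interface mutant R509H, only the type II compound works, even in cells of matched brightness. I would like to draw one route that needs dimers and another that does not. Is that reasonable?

**Best answer**

A single mechanism could produce all of those movies. Expect R509H to weaken type I binding roughly fivefold while sparing type II binding. Your microscope cannot distinguish an empty kinase from an occupied one that fails to move. Type II compounds can also still dimerize R509H, so the surviving recruitment may involve dimers.

Start by measuring each compound's binding to purified wild-type and R509H kinase domains. Tracer displacement by TR-FRET works, provided ligand depletion is small. Use Ki = IC50 / (1 + [tracer]/tracer Kd), with a separate tracer Kd for each protein. Do not borrow my rough figure as a correction, because it rests on few compounds and an engineered domain.

Then image a full concentration series, extended to cover any affinity loss, and run a dimerization assay such as BRET at matching doses. Compare EC50 shifts with Ki shifts, and inspect unscaled intensities.

Draw two routes only if the contrast survives in a mutant that binds both drugs normally and dimerizes with neither.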